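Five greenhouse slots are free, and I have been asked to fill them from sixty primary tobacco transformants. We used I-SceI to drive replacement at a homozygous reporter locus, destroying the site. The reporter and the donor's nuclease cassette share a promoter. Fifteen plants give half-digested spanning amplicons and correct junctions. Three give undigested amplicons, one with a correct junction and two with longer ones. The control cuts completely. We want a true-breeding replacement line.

I will take all three resistant plants first, then two half-digested ones. Having neither site left probably signals cutting strong and early enough to give heritable replacement. The long junctions stay in, because real targeting can finish by end joining on one side.

The fifteen are tempting, but with that shared promoter, self-recombined donor can make a correct junction elsewhere, and partial resistance may come from tissue that never forms seed.

Support for this order is slim, and resistance could be end joining alone, so I will check twelve selfed offspring apiece for replacement homozygotes.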